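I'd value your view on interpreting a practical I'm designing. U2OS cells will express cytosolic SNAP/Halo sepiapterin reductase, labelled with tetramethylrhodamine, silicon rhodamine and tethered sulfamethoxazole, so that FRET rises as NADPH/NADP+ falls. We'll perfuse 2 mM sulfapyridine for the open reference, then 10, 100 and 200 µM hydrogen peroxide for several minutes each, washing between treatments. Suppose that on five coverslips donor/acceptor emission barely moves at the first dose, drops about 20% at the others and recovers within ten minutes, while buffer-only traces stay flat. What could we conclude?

You could conclude that 100 and 200 µM peroxide lower the cytosolic free NADPH/NADP+ ratio, and that the cells restore it within about ten minutes, while 10 µM causes little detectable change.

The direction is right. Lower donor/acceptor emission means more FRET, so more sensor is closed around NADP+. That is what I'd expect when glutathione peroxidases and peroxiredoxins remove peroxide, and their reductase systems consume NADPH to recycle them. After washout, the pentose phosphate pathway can replenish NADPH within minutes. At 10 µM, supply presumably keeps up with demand. The flat buffer traces argue against drift or a perfusion artefact.

I do ask myself whether peroxide could be acting on the sensor itself. To mimic this result, it would have to raise apparent FRET and then reverse. Rhodamines are quite resistant to such doses over a few minutes, and scavenging keeps cytosolic peroxide well below the bath concentration. Destroying the donor could lower the ratio, but that would not recover on washing, and newly made protein would be unlabelled. What about a cysteine oxidation that the cell repairs? That could reverse, but disturbing the binding site would most likely release the tether and open the sensor, pushing the ratio up, as sulfapyridine does. You have a reversible fall, so direct oxidation is a poor explanation, and I'd keep the metabolic reading.

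For the students, the 20% describes the optical signal, and turning it into a change in NADPH/NADP+ takes the sensor's nonlinear calibration curve. The similar responses at 100 and 200 µM could mean that either the cellular response or the sensor is nearing its limit. I'd have them normalise each trace to its sulfapyridine reference, then compare amplitude and recovery time across the five coverslips. It should make a clear demonstration of redox buffering being exceeded and then recovering.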